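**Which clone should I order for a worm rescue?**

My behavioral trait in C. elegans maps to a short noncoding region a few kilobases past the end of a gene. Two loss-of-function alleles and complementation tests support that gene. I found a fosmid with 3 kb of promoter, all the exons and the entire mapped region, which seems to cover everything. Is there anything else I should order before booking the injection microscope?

**Best answer:** Order overlapping fosmids that together give roughly 25–40 kb on each side, including upstream. Your map locates a difference between strains. It says nothing about essential enhancers identical in both, so your clone could fail even with the correct gene.

Co-inject them from the outset, at about 10 ng/µL each with a marker, so they can recombine in the array. Compare with single-clone and marker-only lines. If only the mixture rescues, trim both ends to find your real boundaries, since that size guideline comes from just one locus.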